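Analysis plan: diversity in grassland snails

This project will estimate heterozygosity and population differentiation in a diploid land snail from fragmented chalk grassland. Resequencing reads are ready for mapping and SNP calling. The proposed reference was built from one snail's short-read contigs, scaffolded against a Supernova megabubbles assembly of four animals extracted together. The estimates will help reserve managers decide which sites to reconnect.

We will rebuild the reference before calling variants. Its guide carries both haplotypes and can pass them into otherwise clean contigs, leaving many or most complete BUSCOs spuriously doubled. Reads would then split between allelic copies, hiding heterozygous sites.

The new guide will be one pseudohap2 sequence set from one snail. Because surplus alleles can persist, acceptance will depend on BUSCO duplication, a search for half-coverage regions, and length relative to a single-snail k-mer estimate. Where indicated, we will run Purge Haplotigs and reassess before scaffolding and mapping.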